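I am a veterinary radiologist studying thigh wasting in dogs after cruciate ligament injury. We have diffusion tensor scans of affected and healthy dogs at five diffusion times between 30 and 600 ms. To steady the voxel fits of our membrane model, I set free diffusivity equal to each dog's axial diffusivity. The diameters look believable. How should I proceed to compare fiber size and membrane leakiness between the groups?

Your free diffusivity, D0, equals axial diffusivity, which probably makes it too high. The barrier model then sees exaggerated restriction, understating diameter and overstating permeability. In your dogs, that could pass for wasting and membrane damage. Believable diameters prove little, since even random parameters mostly give 25–100 µm.

Start again with radial diffusivity averaged across each dog's quadriceps, leaving D0, membrane time τ and density ζ free. Express fitted D0 as a fraction of mean axial diffusivity above 50 ms. Healthy human legs give roughly 0.9, unverified by histology, so establish the fraction for both healthy and wasted canine muscle. Multiply it by each dog's axial mean to fix D0, and confine τ around the regional results.

For every voxel, take the median winner from 100 random dictionaries, each holding 1,000 curves with ζ of 0.1–3 and fresh noise at your level. Check against random draws, and vary D0 by ±10%. If τ crowds its floor, D0 may still be excessive.

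Compare groups on diameter, 2√(D0·τ)/ζ. These fits cannot establish leakiness, because permeability largely follows D0 and your τ limits.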